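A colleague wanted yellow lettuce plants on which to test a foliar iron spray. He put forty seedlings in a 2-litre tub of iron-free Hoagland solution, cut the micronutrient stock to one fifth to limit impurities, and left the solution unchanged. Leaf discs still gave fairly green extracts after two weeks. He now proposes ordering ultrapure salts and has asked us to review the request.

The order should wait until he has tried fewer plants in the full recipe. In Arabidopsis, the uptake system switched on by iron shortage also imports manganese and zinc, and their accumulation appears to cause part of the yellowing. Crowding and diluting both metals each preserve greenness, and he has done both.

Supply per plant equals concentration × volume ÷ plant number. With 50 ml at one fifth strength, each seedling received one fortieth of what a lone plant gets from 400 ml at full strength. Leaving the solution unchanged may have widened that gap.

Lettuce acquires iron in broadly the same way, but the effect needs confirming in this crop. He should restore normal manganese and zinc, keep sulphate adequate, and pilot 50, 100 and 400 ml per plant in replicate tubs on one renewal schedule. Each density needs iron-fed controls. He can then choose by chlorophyll per area in newly formed leaves. If those remain green, leaf iron, manganese and zinc measurements will help show whether purer salts are worth buying.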